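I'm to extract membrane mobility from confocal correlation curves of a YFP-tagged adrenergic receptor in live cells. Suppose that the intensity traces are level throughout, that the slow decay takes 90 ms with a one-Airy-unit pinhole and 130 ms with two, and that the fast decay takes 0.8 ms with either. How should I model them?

Drift would be most people's first concern, but level traces give me no reason to correct for it.

My focus covers more than the membrane, though, and unresolved neighbours tend to be booked to the wrong compartment. Selenite stuck outside algae gets reported as their contents that way. With receptors, an intracellular pool can diffuse through in about a millisecond, mimic blinking and swell the surface count.

But molecules in transit take longer to cross a larger volume. The slow decay shows that the wider pinhole does enlarge mine, yet the fast time is unchanged. That makes it photophysics.

I'll use ordinary 2D diffusion multiplied by exponential blinking, starting at 0.8 ms. Then I'll calculate D = w₀²/(4τD) from the slow time, with the focal radius for each setting.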